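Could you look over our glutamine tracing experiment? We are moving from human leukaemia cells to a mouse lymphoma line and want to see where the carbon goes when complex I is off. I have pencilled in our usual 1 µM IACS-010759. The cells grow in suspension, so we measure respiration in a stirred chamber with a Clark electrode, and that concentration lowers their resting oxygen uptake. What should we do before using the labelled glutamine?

Find the lowest dose that eliminates uncoupled respiration in the lymphoma cells themselves. Your human dose could be severalfold too low, and a fall in resting uptake does not establish full blockade on any instrument.

1. Optimise FCCP, then use a fresh, equally dense suspension for vehicle and for each dose, bracketing 1 and 5 µM generously. Those guide values come from only a few lines.
2. Record the oxygen slope at rest and after inhibitor, oligomycin, FCCP, and rotenone plus antimycin A. Keep oxygen from running out, and wash the chamber thoroughly between runs.
3. Deduct the last slope from the FCCP slope and express the remainder as a fraction of the corresponding vehicle value. Pick the first dose at which it approaches zero.
4. Expose an isogenic complex I knockout to that dose for 72 hours with pyruvate and uridine. Growth matching its vehicle control supports specificity, even at several micromolar.
5. Verify that permeabilized, treated cells make ATP from succinate but no longer from pyruvate and malate.

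Then run the tracing at that concentration.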